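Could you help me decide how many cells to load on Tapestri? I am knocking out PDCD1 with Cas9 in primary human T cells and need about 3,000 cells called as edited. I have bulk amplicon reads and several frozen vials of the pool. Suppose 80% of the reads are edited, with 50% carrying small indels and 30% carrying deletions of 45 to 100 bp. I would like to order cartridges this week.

Ordinarily you would size from the 80%, but that risks leaving you short. At one PDCD1 site rich in long deletions in primary human T cells, Tapestri reports substantially fewer edited alleles than bulk, with deletions over about 40 bp scarcer. Put one vial through both assays first and compare indel-length histograms as fractions of all alleles. If only long deletions fall short, beyond replicate scatter, calculate loading from the pilot's single-cell rate. Your 50% small-indel frequency is an uncalibrated starting point, so budget on it this week and finalize the order after the pilot.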